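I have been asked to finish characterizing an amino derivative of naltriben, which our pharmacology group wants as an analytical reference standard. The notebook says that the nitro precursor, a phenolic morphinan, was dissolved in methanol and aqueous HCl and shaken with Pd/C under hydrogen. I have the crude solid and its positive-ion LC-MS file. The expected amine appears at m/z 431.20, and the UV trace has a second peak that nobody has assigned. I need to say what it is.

My first thought is opening of the ether bridge, which would give 433.21. But searching only for reduction products ignores the acid. Hydrogenation over Pd/C in HCl can leave this kind of amine monochlorinated, even though the same catalyst often strips chlorine from rings. The precedent is qualitative and concerns one related substrate, so my own spectrum has to decide.

Exchanging hydrogen for chlorine adds 33.96. I will therefore extract 465.16 and 467.16 and see whether they rise together under the unassigned peak, at about three to one, apart from the target. I will also search at +2 for over-reduction and +16 for hydroxylamine.

If the chlorine pair is there, I will isolate that fraction for proton NMR. The phenol ring is the likely site, and substitution there should leave a singlet integrating to one proton instead of two.

A reference standard would have to be purified of that material. I would also make the next lot from the free base with acetic acid in place of HCl, which removes the chlorine source.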